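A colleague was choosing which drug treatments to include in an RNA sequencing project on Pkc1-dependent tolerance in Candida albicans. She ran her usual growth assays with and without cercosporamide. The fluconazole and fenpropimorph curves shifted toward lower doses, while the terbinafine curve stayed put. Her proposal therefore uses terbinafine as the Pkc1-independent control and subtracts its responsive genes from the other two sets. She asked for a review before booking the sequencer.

The proposed control is unsafe, and the subtraction could remove the very genes she wants. Genetic impairment of Pkc1 causes terbinafine hypersensitivity. Cercosporamide can miss this and reportedly even reverses the sensitivity of such hypersensitive strains. Her two positive curves show that the inhibitor is active, but compatibility has to be established drug by drug, even within ergosterol synthesis.

She should redo the terbinafine assay with staurosporine before sequencing. A twofold titration from about 5 to 1,000 ng/mL will identify the largest dose permitting about 90% of growth. She can then grow paired terbinafine gradients for 48 hours at 30°C, normalize blank-corrected OD600 to each gradient's antifungal-free control, and compare the lowest concentrations giving 80% inhibition.

Because the incompatibility is only narrowly documented, she should also look for improved growth with either inhibitor at inhibitory terbinafine doses. If staurosporine sensitizes the isolate, terbinafine belongs provisionally with the other treatments. A Pkc1-impaired mutant would provide a sounder sequencing comparison and would address staurosporine's effects on other kinases.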